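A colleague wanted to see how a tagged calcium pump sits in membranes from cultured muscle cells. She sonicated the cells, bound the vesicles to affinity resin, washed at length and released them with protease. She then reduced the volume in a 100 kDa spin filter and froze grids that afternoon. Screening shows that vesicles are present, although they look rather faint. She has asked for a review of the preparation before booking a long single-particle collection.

Images like these record everything in the ice, including whatever left the resin with the vesicles. Protease, residual proteins and small fragments probably add background even when none can be seen individually. Long washes do not guarantee their absence, and her spin filter concentrated everything above its cutoff.

She should add gel filtration before booking. Working at 4 °C, she should concentrate fresh eluate to 0.5 ml, spin it at 10,000g for 2 minutes and load a Superose 6 Increase 10/300 equilibrated in elution buffer. She should pool the void peak, normally at 8.5–9 ml, concentrate it to about 30 µl and freeze immediately. Although the column does not sort these vesicles by size, it delays the smaller material, and contrast and distribution can improve greatly.

Thick ice also makes vesicles faint, and the benefit is not established for every protein. She should therefore compare pre-column and post-column grids at matched vesicle concentration and similar ice thickness, including their two-dimensional class averages. The chromatogram cannot settle the question, because light scattering exaggerates the void peak.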